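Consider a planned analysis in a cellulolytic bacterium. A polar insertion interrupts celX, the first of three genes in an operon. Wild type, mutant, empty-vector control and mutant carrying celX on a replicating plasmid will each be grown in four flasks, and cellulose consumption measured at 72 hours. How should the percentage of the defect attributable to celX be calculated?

Any such calculation treats the intervention as changing one thing. When introduced DNA shares sequence with its target, however, the two can recombine and change several. Here a crossover could restore transcription of both later genes. Dividing the consumption regained by the consumption lost would then overstate the share of celX by an unknown amount, however closely the flasks agreed.

Downstream expression can indeed return with only the disrupted gene on the plasmid, even in all independent transformants. The probable cause is recombination, although this remains unconfirmed. The analysis must therefore begin with downstream immunoblots or RT-qPCR on all sixteen flasks. Each complemented clone also needs junction PCR for integration, and PCR with primers outside the cloned region for repair. Calculate the percentage as rescue by celX only if the locus is unchanged and the later genes stay silent. If they are active again, report it as rescue of the operon.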